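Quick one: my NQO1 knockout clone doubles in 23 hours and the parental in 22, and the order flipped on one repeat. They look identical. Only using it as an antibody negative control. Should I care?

No. A one-hour difference that flips between repeats is ordinary counting and culture variation, and even a real small difference wouldn't matter for an antibody negative control.

All you need is a clone that lacks the protein, ideally with the knockout confirmed by sequencing so that you aren't relying only on the antibody you're testing. Run it beside the parental with equal loading or identical staining settings, look for loss of the band at about 31 kDa if you're blotting, and carry on. Freeze a few early vials if you haven't already.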